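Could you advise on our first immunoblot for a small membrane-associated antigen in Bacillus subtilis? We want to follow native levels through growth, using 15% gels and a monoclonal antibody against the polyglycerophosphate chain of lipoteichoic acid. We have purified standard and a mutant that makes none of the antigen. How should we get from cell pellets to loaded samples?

Most people would worry about antibody specificity, but your mutant will reveal any cross-reaction. My own pause was over heating an unfamiliar target and letting it represent the living cell. Heat can remove delicate components while the bulk looks unchanged. Boiling in SDS can erase the band of even a small, globular, membrane-associated protein, possibly through aggregation, so a first protein blot calls for boiled and unheated lanes.

That concern needs a heat-sensitive target, however. Your antibody recognises a repeating glycerol phosphate polymer, which has no protein fold to lose and withstands ordinary boiling in sample buffer.

Go ahead and boil. Match the pellets by culture density, break the cells, and heat them in Laemmli buffer at 95 °C. Spin out the debris and load equal volumes beside the standard and the mutant.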